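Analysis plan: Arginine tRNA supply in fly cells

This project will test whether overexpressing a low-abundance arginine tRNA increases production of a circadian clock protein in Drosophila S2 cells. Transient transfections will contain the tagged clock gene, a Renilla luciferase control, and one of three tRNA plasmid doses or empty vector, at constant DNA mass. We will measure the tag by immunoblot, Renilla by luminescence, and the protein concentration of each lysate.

**Primary outcome.** We will calculate clock protein per total protein, relative to the empty-vector condition. Estimates will be averaged across independent transfections because this denominator leaves variation in delivery uncorrected. Renilla will be analyzed the same way and reported as an outcome in its own right.

**Rationale.** A co-transfected control can respond to added tRNA. In transient HEK293 transfections, tRNA-Thr(UGU) increases codon-optimized GFP that nearly lacks the matching codon, so counting Renilla's arginine codons cannot clear it. That effect does not tell us how our fly system will behave, and some scarce tRNAs leave GFP unchanged. If Renilla does rise, dividing by it would reduce the apparent clock protein response by that same factor.

**Control experiment.** Independent replicate cultures will receive Renilla without the clock gene, plus either the largest tRNA dose or an equal mass of empty vector. We will compare luminescence per total protein.

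**Decision rule.** Renilla becomes eligible as a normalizer if it holds steady there and is also unchanged by the clock construct. Otherwise, all conclusions will rest on the total protein analysis.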